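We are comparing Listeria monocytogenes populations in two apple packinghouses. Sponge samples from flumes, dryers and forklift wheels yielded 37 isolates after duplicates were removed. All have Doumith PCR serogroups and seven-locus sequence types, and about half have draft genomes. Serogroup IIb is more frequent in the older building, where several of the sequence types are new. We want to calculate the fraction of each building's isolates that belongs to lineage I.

Begin with what produces a IIb result. The assay reports IIb when it finds ORF2819 and the genus marker without the other serogroup markers. Many lineage I strains meet that description, but so do some lineage III strains. Considering these two sources gives:

IIb count = lineage I isolates typing IIb + lineage III isolates typing IIb.

Translating IIb directly into lineage I sets the second term to zero. Any isolates in that term are then gained by lineage I and lost by lineage III. Controls and replicates cannot help, since both terms are true detections.

Can the second term be neglected? Lineage III can be a small minority in one packinghouse and a large fraction in another, so the error could itself create a difference between your buildings. Too little is known to estimate the term from a general rate. It must be resolved isolate by isolate, using data that track ancestry.

1. An established sequence type (ST) of known lineage has already been placed, so accept that lineage.
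2. A new ST has not, and novelty alone decides nothing. Hold each new IIb type as "lineage unconfirmed (I or III possible)."
3. Close relatives share most alleles. If six of seven match a member of an established clonal complex, assign that complex and, normally, its lineage.
4. A singleton, differing from all known STs at two or more loci, has no such relative. Construct a neighbor-joining tree with references for lineages I, II, III and IV. Use core-genome MLST allele differences for isolates with genomes. For the others, make a separate tree from the seven genes, concatenated and aligned.
5. Accept the lineage with which each isolate clearly groups. Weak support or discordant loci mean that more information is needed, so sequence the genome.
6. Compare with the serogroup. Ancestry defines lineage, so the tree wins any conflict. Retain the PCR pattern as a separate observation without deriving a serotype.

Finally, divide each building's lineage I assignments by its total isolates, and state how many remain unresolved.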